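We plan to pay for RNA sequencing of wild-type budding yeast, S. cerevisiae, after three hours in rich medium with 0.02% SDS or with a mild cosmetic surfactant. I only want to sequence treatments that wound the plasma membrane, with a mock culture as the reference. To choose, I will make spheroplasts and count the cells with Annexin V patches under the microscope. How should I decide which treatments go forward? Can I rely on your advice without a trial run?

A quick count would make even your reference culture look wounded and blur its difference from the treatments. Digested yeast bind Annexin V at bud scars without added stress, so those patches must come out before you choose samples.

1. Grow the mock and both treatments side by side.
2. Make spheroplasts in buffered 1.2 M sorbitol with Zymolyase 100T at 50 µg/ml, allowing 90 minutes at room temperature.
3. Wash with the sorbitol buffer. Give them 20 minutes with Annexin V in calcium-containing binding buffer, followed by Calcofluor white.
4. Verify that mock patches mostly sit on the chitin rings that mark scars. If cells stain all over, suspect death or injury from digestion. If they are blank, check the stain on the SDS sample.
5. Disregard patches on rings. Count all others, including those on chitin spots, where SDS damage appears. Compare the percentage of positive cells with mock.
6. Test 15-minute uptake of 2 ng/ml DAPI in YPD with nothing added, each surfactant alone, 20 mM EGTA alone, and each surfactant with EGTA. Low uptake alone is no reason to drop a treatment. With SDS, EGTA lifts it from roughly a tenth of cells to roughly three quarters. It could be stopping repair or adding injury, so neither value is an exact wounding rate.

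You can rely on the preparation, the ring rule and the SDS pattern without a separate trial, because they hold for wild-type cells in rich medium. The frequency of scar background has to come from your own mock, which you can score in the same run. The patterns are not established for the cosmetic surfactant, so that treatment needs a trial with all these controls.

Plan on sequencing SDS and mock, and add the cosmetic surfactant if its trial shows more cells with signal outside scars than mock does.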